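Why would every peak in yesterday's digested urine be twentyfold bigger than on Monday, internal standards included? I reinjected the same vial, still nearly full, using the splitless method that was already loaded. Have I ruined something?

You almost certainly haven't ruined anything. My bet is that Monday's run used a split of around 20:1, so yesterday's splitless method put roughly twenty times as much on the column. That raises analytes and internal standards together, which digestion would not do, and a nearly full vial rules out evaporation.

Compare the acquisition settings saved with the two data files, starting with inlet mode and split ratio. If both were splitless, check detector gain or multiplier voltage and the tune file, then injection volume and purge time. If everything matches, inject a familiar standard, since Monday may have been the odd run, with a partly blocked syringe or an inlet leak.

To carry on, load Monday's method, run a solvent blank or two, and reinject the vial, replacing its pierced cap for storage. The areas should drop back. One heavy injection rarely does more than cause brief carryover, so change the liner only if ghost peaks or tailing persist.

Yesterday's ratios to the internal standards may still be fine for the smaller peaks, but large ones such as p-cresol may have overloaded the column or saturated the detector. Look for fronting, flat tops or distorted ion ratios, and report from the run whose method matches your calibration.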